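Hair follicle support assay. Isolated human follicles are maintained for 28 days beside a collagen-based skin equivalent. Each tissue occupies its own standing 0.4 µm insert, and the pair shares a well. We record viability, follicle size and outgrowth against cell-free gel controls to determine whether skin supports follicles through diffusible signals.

Separate inserts do not guarantee separation. Skin fibroblasts can enter the adjacent insert by about week three and pass for outgrowth. Findings differ between labs and these precautions are unvalidated, so check every run.

1. Build the skin with stably fluorescent fibroblasts. This matters most, because dyes dilute and spindle shape cannot reveal origin.
2. Pair extra skin equivalents with empty inserts. Cells there prove crossover, although clean blanks cannot clear wells containing follicles.
3. Examine floors, insert walls and follicles weekly to learn whether improvement precedes any arrivals.
4. Photograph follicles before lifting or rinsing, which could dislodge evidence. Stain the floor and both membrane faces for nuclei.
5. Look for the label on and within each follicle, since healthy follicles can be colonized. Use labeled skin and unexposed follicles as controls.
6. Report the proportion of wells affected, analyzing with and without them to expose their influence. If any are affected, try hanging inserts and recheck.
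7. Test filtered conditioned medium, because a benefit there supports signaling without contact.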